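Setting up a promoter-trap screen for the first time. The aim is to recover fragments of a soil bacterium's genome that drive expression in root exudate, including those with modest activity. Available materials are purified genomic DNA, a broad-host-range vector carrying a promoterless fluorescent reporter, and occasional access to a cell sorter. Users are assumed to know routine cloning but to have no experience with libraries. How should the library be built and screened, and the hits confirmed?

I'd build a random fragment library and enrich it by alternating sorts with and without exudate. Partially digest the DNA with Sau3AI, gel purify 0.5 to 1.5 kb fragments, and ligate into dephosphorylated BamHI-cut vector, or use sheared, end-repaired DNA if there is no compatible site. Electroporate into E. coli alongside a vector-only ligation, and check 20 colonies by PCR, aiming for 90% with inserts.

For a 6 Mb genome, collect about 100,000 colonies. Scrape and pool them, then conjugate or electroporate into your soil strain, recovering several times that number. Freeze aliquots immediately.

Use empty vector and a constitutive promoter to set gates. Expose the library to filter-sterilised exudate in minimal medium for about four to six hours, and sort at least ten cells per clone. Gate generously, just above the empty vector, to retain modest promoters. Regrow, collect dim cells without exudate, then repeat the positive sort. Skip the dim sort if you also want constitutive promoters. Freezing each pool lets you work around sorter bookings.

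Pick a few hundred colonies into 96-well plates and measure fluorescence per OD with and without exudate, including blanks because exudate can fluoresce. Sequence reproducible hits, map their orientation, and retransform fresh cells. Confirm your favourites by RT-qPCR of the native gene, ideally on roots. If one reads close to empty vector, compare it with the same fragment with its minus 10 element inactivated, since an insert can itself shift the background.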